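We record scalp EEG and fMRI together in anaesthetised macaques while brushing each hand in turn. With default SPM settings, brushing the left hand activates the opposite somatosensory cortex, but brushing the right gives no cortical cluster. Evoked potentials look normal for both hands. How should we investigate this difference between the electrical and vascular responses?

Open each animal's analysis mask and mean functional image alongside its anatomy before considering physiology. EEG equipment can reduce local brightness enough that SPM treats cortex as lying outside the brain, so the silent area may have no fitted model at all.

Look for a hole that coincides with a dim patch, especially under the leads. Where signal remains, re-estimate using an explicit macaque brain mask and an intensity threshold below the default 0.8, then verify that both hand areas are covered. Without usable signal, that response cannot be assessed.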